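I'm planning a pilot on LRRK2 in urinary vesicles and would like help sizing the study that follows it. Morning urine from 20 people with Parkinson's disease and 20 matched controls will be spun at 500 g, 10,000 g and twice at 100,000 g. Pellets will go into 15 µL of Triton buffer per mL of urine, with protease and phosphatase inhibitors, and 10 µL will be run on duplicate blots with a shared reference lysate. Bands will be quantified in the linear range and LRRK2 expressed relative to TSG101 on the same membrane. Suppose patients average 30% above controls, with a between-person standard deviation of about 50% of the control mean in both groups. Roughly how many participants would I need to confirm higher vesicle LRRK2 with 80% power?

I start with the standardised difference, which is 30 divided by 50, or 0.6. For a two-sided comparison at the 5% level with 80% power, the number per group is about 15.7 divided by 0.6 squared. That gives 44, or 45 with the small-sample correction.

Could the preparation undermine that? Urine concentration varies widely, and uromodulin can trap vesicles that are then lost at 10,000 g. Both change how much material reaches the gel, but LRRK2 and TSG101 should largely move together, so the ratio removes most of this. If the 50% standard deviation describes the final ratio, the remaining noise is already counted. I also wonder whether TSG101 itself differs in patients. It would need to be about 23% lower per vesicle to produce the whole effect, and I see no particular reason to expect that.

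The larger uncertainty is the effect size. With 20 per group, the pilot has only about 45% power, and its estimate of the difference will carry a 95% interval of roughly 32 percentage points either way. A true difference of 25% would need about 64 per group, and 20% would need about 100.

On your assumptions, I would plan for about 45 patients and 45 controls, or 90 analysable participants, and recruit around 100 to allow for unusable samples. If the 30% ends up coming from the pilot alone, I would consider about 65 per group as protection against a modest overestimate.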